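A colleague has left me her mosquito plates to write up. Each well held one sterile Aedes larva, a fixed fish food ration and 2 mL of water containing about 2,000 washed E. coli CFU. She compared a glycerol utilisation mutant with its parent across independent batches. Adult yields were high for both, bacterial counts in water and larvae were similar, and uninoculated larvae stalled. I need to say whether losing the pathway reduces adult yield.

Matching yields can arise because larvae do not need the pathway, because the experiment is too imprecise, or because a massive inoculum covers for the defect. The last becomes a concern around 10⁸ CFU/mL, where the added cells probably supply nutrients ready-made. But 2,000 CFU in 2 mL is only 10³ CFU/mL. These bacteria had to multiply on the fish food, so their metabolism was already being tested. I have no reason to request another dose.

That leaves the ordinary question of precision. I will set the smallest loss that would matter, classify each larva as adult or not at day 14, and fit the binomial mixed model `adult ~ strain + (1 | batch)`. I will report stalled larvae and deaths separately, alongside the counts showing comparable proliferation and colonisation.

If the confidence interval for the yield difference excludes that loss, I will call glycerol utilisation dispensable for adult yield at this dose on this diet. Otherwise, I will report the uncertainty and suggest more batches of the same design.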